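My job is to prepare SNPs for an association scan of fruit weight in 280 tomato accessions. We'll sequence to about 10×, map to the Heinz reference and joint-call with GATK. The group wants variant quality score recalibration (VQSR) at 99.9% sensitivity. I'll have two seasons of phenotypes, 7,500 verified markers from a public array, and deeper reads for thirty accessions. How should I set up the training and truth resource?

I'd be teaching a filter with examples certified by one technique, while showing it only their measurements from another. Something can be perfectly real and still be measured badly. A filter told to admire such examples will probably come to tolerate bad measurements, and if it must keep nearly all of them, the worst few decide its threshold.

Here the array certifies that the polymorphisms exist, but VQSR sees only how our reads behave at those positions. At 99.9% it can give up just seven or eight markers. If hundreds are poorly mapped or strand-biased, the cutoff must sink to retain them, letting similar calls through across the genome. Many would probably be false, and I could end up chasing associations with artifacts. The evidence for that noise is indirect, but the precaution is cheap.

So the markers need hard filtering on our own annotations before they train anything. I'll extract their records from the raw joint calls and drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking those limits against our distributions and counting what remains. The survivors go to VariantRecalibrator as both training and truth, with a prior of 13, about 95% confidence. Then I'll recalibrate the complete raw callset and apply the 99.9% tranche.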